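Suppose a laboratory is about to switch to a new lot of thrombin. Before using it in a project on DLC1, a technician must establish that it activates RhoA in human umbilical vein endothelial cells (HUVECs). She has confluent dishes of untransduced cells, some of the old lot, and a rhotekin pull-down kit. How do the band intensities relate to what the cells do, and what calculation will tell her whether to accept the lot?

The usual approach is to pull down RhoA-GTP from whole-culture lysate, and its flaw is that lysis discards all information about which cells and membranes held it. We can work out whether that matters here.

Let a(i,j) be the amount of RhoA-GTP in region j of cell i. Lysis pools these amounts, so within the linear range of the beads and blot, the pull-down band is

P = k × Σ a(i,j),

where k reflects capture and detection efficiency. The input band, T, is proportional to total RhoA. The ratio A = P/T therefore tracks the active fraction across the dish. For samples processed together, the constants cancel in the fold response

F = A(thrombin) / A(vehicle).

A sum can rise even when some of its terms do not. This matters in HUVECs overexpressing DLC1, where thrombin-induced Rho activation is blocked at the basal membrane while the pull-down still shows activation. Detecting that block calls for imaging the expressing cells during stimulation, using the active-Rho sensor dT-2xrGBD and total internal reflection fluorescence microscopy.

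The technician's cells, however, are untransduced. There is no overexpressed inhibitor whose effect could be hidden, and she only needs to know whether the sum rises. F measures exactly that, so the procedure follows directly.

1. Serum-starve matched dishes, and assign them to vehicle, old thrombin or new thrombin at equal activity units.
2. Stimulate each for the same interval, such as 2 minutes.
3. Lyse on ice, clear promptly, equalize protein, and save some input.
4. Incubate with rhotekin beads in the cold, wash, and elute.
5. Blot eluates and inputs for RhoA, avoiding saturation.
6. Calculate F for each lot, and repeat with independent cultures.

She should use the pull-down as planned and accept the new lot if its F is consistently above 1 and comparable to that of the old lot.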